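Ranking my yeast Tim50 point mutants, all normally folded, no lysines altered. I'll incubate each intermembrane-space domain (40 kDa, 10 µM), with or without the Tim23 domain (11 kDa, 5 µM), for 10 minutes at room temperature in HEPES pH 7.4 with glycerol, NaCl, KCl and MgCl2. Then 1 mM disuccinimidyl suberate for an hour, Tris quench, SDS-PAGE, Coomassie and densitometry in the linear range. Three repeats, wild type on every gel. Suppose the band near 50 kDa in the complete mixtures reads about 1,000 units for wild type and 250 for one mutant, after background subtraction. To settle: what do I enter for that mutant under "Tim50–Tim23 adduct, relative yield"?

Disuccinimidyl suberate joins primary amines, on lysines and N-termini, that lie close together. The links survive SDS-PAGE, so a product runs near the summed mass of its parts. One Tim50 domain plus one Tim23 domain gives 40 + 11 = 51 kDa. Within the linear range, Coomassie signal is proportional to the amount of that product.

The reagent can also join copies of the same protein, so could the band be something else? Tim50 alone would run near 40 kDa and its dimer near 80 kDa, both well clear of it. Tim23 would give a dimer at 22 kDa and a trimer at 33 kDa, and would need four or five linked copies to approach 50 kDa. That is implausible in appreciable amounts at 5 µM, and it would come with a stronger ladder of smaller products. The lanes without Tim23 also show directly whether Tim50 alone contributes anything at this position. The band can be assigned to the 1:1 adduct.

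The mutants are folded, retain the same lysines and are treated identically, so the intensities can be compared directly: 250/1,000 = 0.25.

The entry is **0.25, or 25% of wild type**. I will normalize each repeat to the wild type on its own gel and report the mean and spread of the three. This mutant ranks as forming fourfold less adduct, consistent with a weakened interaction with Tim23.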